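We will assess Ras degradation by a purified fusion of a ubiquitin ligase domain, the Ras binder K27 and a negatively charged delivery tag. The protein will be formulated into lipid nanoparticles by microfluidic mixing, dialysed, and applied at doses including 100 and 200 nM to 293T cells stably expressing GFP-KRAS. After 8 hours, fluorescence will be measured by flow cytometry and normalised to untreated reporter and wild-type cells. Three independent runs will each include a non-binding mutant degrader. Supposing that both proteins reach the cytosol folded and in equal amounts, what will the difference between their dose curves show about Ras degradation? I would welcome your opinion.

Let's draw the two curves and ask what cancels. Both proteins bring the same lipids, ligase and delivery tag, and we have assumed equal delivery. Particle stress and nonspecific ligase activity therefore appear in both, leaving the effect of binding Ras. Could binding alone dim the signal? K27 binds the Ras portion, and flow cytometry counts GFP wherever it sits in the cell, so occupying or relocating Ras should change little.

Next we ask whether the reporter is too easy a target. GFP adds lysines, and expression is artificial. To mislead us qualitatively, the ligase would have to depend almost entirely on the tag. That is possible, but native Ras has the same binding surface and its own exposed lysines, while overexpression gives the degrader more to clear. A shift in rate or potency is likelier than native Ras escaping altogether.

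So, if the active curve falls below the mutant's, we can read the gap as binding-dependent degradation of GFP-KRAS at 8 hours, with untreated reporter cells as 100% and wild-type cells as zero. Similar gaps at 100 and 200 nM would suggest a plateau. The design supports that conclusion, and putting a number on endogenous Ras loss would take a Ras immunoblot.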